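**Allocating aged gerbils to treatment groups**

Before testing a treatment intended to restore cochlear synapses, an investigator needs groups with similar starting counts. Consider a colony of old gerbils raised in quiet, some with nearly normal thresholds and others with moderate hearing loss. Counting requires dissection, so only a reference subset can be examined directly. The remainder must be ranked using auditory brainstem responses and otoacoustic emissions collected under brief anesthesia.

Start with wave 1 amplitude at 60 dB SPL, and verify that choice in the reference subset. The recommendation comes from a single mouse strain, so neither the level nor the coefficients can be assumed to carry over to gerbils.

Convention favors 80 dB SPL because intense sounds depend less on outer hair cell amplification. In mice with diffuse loss, however, the moderate level gives more accurate counts despite unequal thresholds. It also outperforms growth slopes and leaves little to gain from an envelope following response. The reason is unsettled, although loud tones do recruit regions far from the place being counted.

Record the reference animals at 60, 70, and 80 dB SPL, extending the averaging wherever peaks are indistinct. For each level, regress synapses per inner hair cell on amplitude at the corresponding frequency. An emission term is optional. Select the level within the training folds of a cross-validation grouped by animal, and require lower held-out error than both the mean count and emissions alone provide. Then balance the treatment groups on predicted counts.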